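At 270 nm, the liquid from boiled bacterial spores can absorb strongly even when they lack dipicolinic acid, the compound being assayed. Other substances absorb there too, and a buffer blank contains none of them. Repeating the reading only confirms the wrong answer.

Likewise, bacteria can bleach a dark wood hydrolysate as they grow, so that optical density understates their increase. Sterile medium misses the change, however many flasks are run. In both assays, the sample's own contribution creates a bias that replication cannot remove.

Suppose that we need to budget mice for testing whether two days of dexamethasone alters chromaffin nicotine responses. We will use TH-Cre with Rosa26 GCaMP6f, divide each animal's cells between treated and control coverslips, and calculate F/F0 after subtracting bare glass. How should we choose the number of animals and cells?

Bare glass is our buffer blank or sterile medium, as it omits the cells' autofluorescence. Left in the denominator, this probably explains why barely fluorescent cells give ratios about sevenfold smaller despite normal kinetics. A pooled pilot would understate responses and exaggerate physiological scatter, while any treatment effect on expression could pass for altered calcium entry.

TH-Cre labelling is uneven, and F/F0 cannot be trusted to cancel it, so settle labelling before numbers.

1. Check coverage in several animals, since it can fall to about a tenth of chromaffin cells. Consider Sox10-Cre, which labels essentially all.
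2. At fixed settings, plot pilot amplitudes against baseline brightness and compare kinetics.
3. Test suspected weak expression with GFP and tyrosine hydroxylase staining.
4. Report dim and bright cells separately in each treatment, including their counts.
5. Calculate mouse numbers from variation in the paired differences among bright cells, and plate enough to allow for their yield.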